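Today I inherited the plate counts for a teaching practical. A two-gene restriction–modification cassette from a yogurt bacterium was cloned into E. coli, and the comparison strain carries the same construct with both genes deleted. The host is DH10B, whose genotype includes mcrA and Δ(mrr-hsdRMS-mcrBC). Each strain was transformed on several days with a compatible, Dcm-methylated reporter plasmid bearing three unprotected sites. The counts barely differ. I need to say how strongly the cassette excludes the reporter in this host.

The control lacks both genes, and the incoming DNA is methylated, so I should think briefly about what else could cut it. In a bacterium with a silenced Type IV nuclease, taking away a methyltransferase can release that nuclease. The control then acquires a barrier of its own, and equal counts conceal real restriction.

However, this host has no such enzyme to release. The methylation-dependent systems of E. coli K-12 are McrA, McrBC and Mrr, and DH10B lacks all three. The cassette supplies only its own two genes. The existing control is therefore suitable, and I do not need an endonuclease-only construct.

My estimate will be transformants per microgram without the cassette divided by transformants per microgram with it. I will take the log of each day's ratio, find the mean and its interval, and exponentiate them. Provided the limits are close to one, the answer for the class is that the cassette, as expressed in this host, does little to exclude the reporter.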